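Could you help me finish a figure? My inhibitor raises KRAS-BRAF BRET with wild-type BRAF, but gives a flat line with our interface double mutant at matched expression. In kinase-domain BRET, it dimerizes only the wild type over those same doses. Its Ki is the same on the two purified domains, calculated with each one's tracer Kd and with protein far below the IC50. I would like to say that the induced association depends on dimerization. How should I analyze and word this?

Your reading is sound, and you can write it up with the data you have. A flat mutant curve misleads when the interface change also weakens drug binding, because the kinase may then simply be unoccupied. Your matching Ki values, obtained with this compound and this mutant, answer that concern. You have also shown that the dimers are gone at the relevant doses.

1. Subtract each construct's vehicle signal and plot the BRET changes on one axis. Avoid scaling each curve to its own maximum, which would magnify noise in the mutant.

2. Fit the wild-type curve and give its EC50 and amplitude, with uncertainty from independent repeats. Report the mutant as having no detectable response up to your top dose, without fitting an EC50.

3. Put the dimerization curves, expression levels and Ki values in adjoining panels.

For the legend, say that the mutation abolished induced dimerization and KRAS association while preserving inhibitor binding, which supports a requirement for dimerization. Keep that statement specific to the compound you tested.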